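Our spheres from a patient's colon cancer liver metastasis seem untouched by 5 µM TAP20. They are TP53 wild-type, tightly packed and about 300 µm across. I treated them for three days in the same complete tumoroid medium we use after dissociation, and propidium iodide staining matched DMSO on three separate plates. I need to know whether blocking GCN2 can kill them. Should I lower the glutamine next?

Look for Y-27632 in that recipe before changing any nutrients. Post-dissociation media often contain this ROCK inhibitor, which can erase the killing you are looking for. Lowering glutamine would leave it in place, and tightly packed spheres already have hungry centres.

If it is there, wash it out of half your formed spheres and split each half between DMSO and TAP20. Make sure the washed DMSO spheres stay healthy and similar in size and packing. Add a known responsive TP53 wild-type spheroid control. The response apparently needs working p53, so your culture is a reasonable candidate.

After 72 hours, compare background-corrected propidium iodide signal with each arm's own DMSO, separating centre from edge. Extra central death confined to the washed, drug-treated spheres indicates masking. The evidence is slim and other labs' experience is mixed, so let this comparison decide. Until then, record sensitivity as undetermined.

If nothing dies, test whether TAP20 prevents ATF4 induction during starvation. Survival in low glutamine cannot settle the question, because labs see protection as well as killing.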